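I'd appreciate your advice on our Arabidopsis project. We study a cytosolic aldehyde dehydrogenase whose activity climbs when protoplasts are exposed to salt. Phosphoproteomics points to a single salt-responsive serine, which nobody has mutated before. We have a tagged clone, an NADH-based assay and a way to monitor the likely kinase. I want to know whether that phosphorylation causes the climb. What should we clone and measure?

Clone the alanine and glutamine versions together. With alanine alone, you might disable the dehydrogenase and mistake its silence under salt for lost regulation. Phospholipase D1 is the precedent: alanine at Ser-505 reportedly removes basal activity, while S505Q stays active without the site and is therefore the mutant to use. A single site cannot predict yours, so let the assay choose.

First, transfect protoplasts with each mutant, wild type or empty vector, and measure activity without salt stress at comparable expression. Calculate the retained fraction as (mutant − vector)/(wild type − vector). The subtraction stops native dehydrogenases from making an inactive construct look healthy.

Next, before seeing any salt responses, pick a mutant whose fraction is indistinguishable from one given your replicates. Alanine is fine if it passes. If both fail, they cannot answer your question, and resting activity might itself need the phosphate.

Finally, compare your choice with wild type, with and without salt, recording absolute rates and fold changes. An intact baseline with no climb supports your hypothesis if the kinase still responds and the mutant's phosphorylation falls.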